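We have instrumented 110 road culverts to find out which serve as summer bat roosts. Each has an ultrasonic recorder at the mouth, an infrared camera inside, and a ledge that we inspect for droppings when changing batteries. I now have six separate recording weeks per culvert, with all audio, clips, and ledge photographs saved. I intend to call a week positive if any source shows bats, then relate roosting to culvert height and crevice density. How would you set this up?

Merging the sources assumes that none ever registers at a culvert without a roost. Yet microphones pick up passing bats, cameras catch animals flying through, and sheltered guano can last for years. Even a perfectly identified call may say nothing about roosting. These errors accumulate over six weeks, tending to inflate roost numbers and blur structural effects.

1. **Sort individual records by certainty.** Fix the rules first. Footage of a bat settled by day is unambiguous, whereas flight footage is ambiguous. A guano pile that builds up beneath a crevice between photographs could be unambiguous, whereas scattered pellets are ambiguous. Treat all audio as ambiguous and obviously old guano as zero.

2. **Build the histories.** Enter 0 or 1 for each culvert, week, source, and grade. Counts of calls may fit poorly.

3. **Allow each source to be wrong at its own rate.** Let z ~ Bernoulli(ψ) indicate a summer roost, with logit(ψ) depending on height and crevices. For stream s, use y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where p is true detection and f is false detection. Set f = 0 for unambiguous streams. They establish known roosts, which lets the model separate p from f. This step matters most, since splitting sources alone usually changes little.

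4. **Add covariates sparingly.** Use separate logistic regressions for each source's p and f, perhaps with traffic noise for audio p and nearby water for audio f.

5. **Fit by MCMC.** Run posterior predictive checks for each source. Report weekly detection as 1−∏(1−p_s) and weekly false detection as 1−∏(1−f_s).

6. **Challenge the result.** Refit with all f at zero, with merged sources, and with only footage accepted as confirmation. Compare occupancy and both structural effects.

The sources must be independent given roost status, which is doubtful if one flight triggers both devices, so also try omitting audio. Confirmations must never be wrong. If you have few, simplify and test other priors. Without independently known roost status, these comparisons show sensitivity and cannot prove accuracy.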